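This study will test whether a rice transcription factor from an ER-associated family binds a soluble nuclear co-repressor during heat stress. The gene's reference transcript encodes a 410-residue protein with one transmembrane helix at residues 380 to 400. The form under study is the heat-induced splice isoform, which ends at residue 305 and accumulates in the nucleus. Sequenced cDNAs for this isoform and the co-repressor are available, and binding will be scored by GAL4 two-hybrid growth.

Soluble-only constructs can miss interactions when a protein naturally carries a C-terminal membrane anchor that contributes to binding or positioning. Such cases call for intact fusions with anchor deletions alongside. Here the isoform ends before the helix and its partner is soluble, so neither has an anchor to lose.

We will therefore run the standard assay. Both cDNAs will be cloned as bait and prey and scored on histidine and adenine selection, with empty-vector controls and expression blots. Any self-activating bait will be excluded. Reproducible growth above the controls will count as positive and be checked by co-immunoprecipitation.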